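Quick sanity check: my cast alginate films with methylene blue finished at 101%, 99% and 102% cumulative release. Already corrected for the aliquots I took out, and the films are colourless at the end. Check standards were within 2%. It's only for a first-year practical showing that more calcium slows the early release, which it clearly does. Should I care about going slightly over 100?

No, those results are fine. They average about 101%, and with check standards good to 2%, plus ordinary pipetting error and small differences in loading between films, 99 to 102% is just what complete release should look like. The colourless films agree, and you've already made the aliquot correction.

Report the values as measured, without capping them at 100%. Your conclusion that more calcium slows early release stands, and if students ask about the extra percent or two, it's a handy example of measurement uncertainty.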